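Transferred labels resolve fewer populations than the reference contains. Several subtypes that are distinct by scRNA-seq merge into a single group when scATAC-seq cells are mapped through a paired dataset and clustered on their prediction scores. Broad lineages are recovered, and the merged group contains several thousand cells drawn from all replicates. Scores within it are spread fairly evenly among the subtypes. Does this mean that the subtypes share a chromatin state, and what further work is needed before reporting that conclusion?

No. Evenly spread scores show only that this mapping cannot separate the subtypes. I would check the following, in order:

1. Confirm that the paired dataset's RNA resolves each subtype, ideally with 50 to 100 cells apiece. Otherwise, you need a better bridge.
2. If you mapped with peaks, retry with gene activity scores for both bridge and query. They are less sparse and may separate subtypes better, but lose distal enhancers, so compare both on held-out paired cells.
3. Recluster the merged cells on accessibility, with newly called peaks and a fresh LSI, since global features can miss subtype enhancers.
4. Pseudobulk the paired ATAC by RNA subtype and replicate, then test differential accessibility and held-out classification against shuffled labels.
5. Repeat with a separable pair at matched cell numbers and depth to establish sensitivity.

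If differences appear, remap within that lineage. Otherwise, report the merged label with "no detectable accessibility difference at this depth", since histone marks and methylation could still differ.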